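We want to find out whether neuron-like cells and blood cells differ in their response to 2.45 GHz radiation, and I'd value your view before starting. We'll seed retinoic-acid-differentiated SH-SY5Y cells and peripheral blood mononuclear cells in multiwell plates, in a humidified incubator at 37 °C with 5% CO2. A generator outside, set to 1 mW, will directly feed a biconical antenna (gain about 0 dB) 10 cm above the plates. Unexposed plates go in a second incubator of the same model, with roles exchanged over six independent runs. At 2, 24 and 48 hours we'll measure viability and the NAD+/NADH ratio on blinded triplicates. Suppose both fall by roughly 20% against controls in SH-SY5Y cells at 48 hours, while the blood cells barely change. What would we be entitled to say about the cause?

The first alternative to consider with microwaves is heat, so let's put a ceiling on it. The free-space estimate at 10 cm is about 8 mW/m², which puts roughly 0.1 mW across a plate. Reflections could increase that, but the cultures cannot absorb more than the generator supplies. A plate sheds very roughly 0.1 to 0.3 W per degree of warming, so even the entire milliwatt would raise it by about 0.01 °C or less. Losing 20% of viability would take warming on the order of degrees, far beyond any plausible local hot spot. The antenna shares the same power budget, and the generator's own heat stays outside.

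A difference between incubators could be large enough to matter, but exchanging their roles deals with that, provided the effect appears in both arrangements. The antenna and cable do travel with the exposure, so a cable holding a door seal open could change evaporation or pH. That would need a substantial leak and is unlikely with a sealed access port. An unpowered antenna and cable in the control unit would make the match complete.

The metal walls also create standing waves, so the two cell types could receive different doses if they always occupied different positions. This cannot create an effect against unexposed controls, but it could distort the comparison between them. Use equal medium volumes and exchange their positions between runs.

If the result holds across those exchanges, you could say that the exposure lowered viability and the NAD+/NADH ratio in differentiated SH-SY5Y cells, that warming of the medium does not explain it, and that they were more susceptible than the blood cells under these conditions. It would be surprising at such low power, and it would not identify a mechanism or show whether the redox change caused or followed the injury. It would also apply to this tumour-derived line, without establishing that neurons in general are more sensitive.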